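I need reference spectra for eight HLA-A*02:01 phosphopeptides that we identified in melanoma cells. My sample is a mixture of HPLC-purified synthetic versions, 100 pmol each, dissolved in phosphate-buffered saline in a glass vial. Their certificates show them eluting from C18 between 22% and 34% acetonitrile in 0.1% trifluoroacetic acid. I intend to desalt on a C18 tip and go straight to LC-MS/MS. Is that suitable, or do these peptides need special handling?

Go ahead with the C18 tip. A hydrophilic interaction cleanup is worth using when HLA peptides have been immunopurified from lysates, where C18 can lose hydrophilic members of the mixture and carry over detergents and polymers that suppress ionization. Yours are purified synthetic peptides that are already known to bind C18. They have never been in a lysate, so salt is all you need to remove.

Wet the tip with acetonitrile and equilibrate it with 0.1% trifluoroacetic acid. Acidify an aliquot to below pH 3, load it slowly, and wash with 0.1% trifluoroacetic acid. Elute with 50% acetonitrile containing the same acid. There is no β2-microglobulin to hold back, so you have no reason to weaken the elution. Dry the eluate, redissolve it in your usual loading solvent, and confirm that all eight precursors appear.

You can also omit nuclease and esterification, because the mixture contains no cellular DNA and is not going onto an iron column. Esterify a portion only if the melanoma spectra you want to match came from methyl esters.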